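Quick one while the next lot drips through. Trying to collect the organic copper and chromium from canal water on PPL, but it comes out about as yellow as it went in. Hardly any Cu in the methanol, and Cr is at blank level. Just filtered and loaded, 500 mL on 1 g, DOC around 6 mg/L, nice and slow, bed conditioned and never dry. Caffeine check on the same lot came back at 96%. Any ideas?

It sounds as though you haven't acidified. At canal pH, the yellow humic material is negatively charged and mostly passes through PPL, taking its metals along. Acid dissociates some complexes, but in fresh water the better retention outweighs that, so copper may roughly double and chromium should rise far more. If your canal is brackish, copper may not improve. Caffeine is neutral and sticks anyway, and 3 mg of carbon won't overload 1 g.

Pause this lot with the bed wet and bring the remaining water to pH 2 with trace-metal HCl. Start with 0.5 mL of concentrated acid per 500 mL and check a separate aliquot, since hard water needs more. Load at about 5 mL/min, rinse with 12 mL of 0.01 M HCl, dry, and elute with 6 to 10 mL methanol. Use a fresh cartridge for quantitative results, and run an acidified blank. You should see a brown band and paler effluent. Any cleanly saved effluent can be acidified and reloaded.

If the colour sticks but the metals stay low, measure them in the feed and effluent.

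- Much of the copper normally reaches the effluent, on unretained ligands or released by the acid, so report yours as the fraction extractable at pH 2. For binding at natural pH, try ultrafiltration.
- Chromium may be scarce to begin with, or present as inorganic forms that PPL retains poorly. If it's scarce, load 2 L.
- Metal missing from both effluent and methanol is probably still on the bed, so try a separate dilute nitric acid rinse.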